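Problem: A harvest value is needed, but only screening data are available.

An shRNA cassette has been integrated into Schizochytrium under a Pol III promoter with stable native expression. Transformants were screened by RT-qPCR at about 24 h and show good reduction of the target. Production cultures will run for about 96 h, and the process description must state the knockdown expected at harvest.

Reusing the screening value will probably overstate harvest knockdown. Repression declines during culture in this host even when the promoter's native transcript holds constant. The absence of RNA-dependent RNA polymerase (RdRP), an enzyme that amplifies silencing, may be responsible. Consistency between passages does not show that repression lasts within a run.

1. Confirm the strain's RdRP status. Expect a decline if no native or introduced copy is present.

2. Measure directly if time permits. Collect the parent and three independent transformants at about 24, 60 and 96 h. Compute K(t) = 1 − R_shRNA(t)/R_parent(t), where R is the normalised target transcript level in cultures of matching age.

3. Otherwise, reduce the reported value. This is the main correction. For moderate or strong knockdown, start from K(96) ≈ K(24) − 0.20. The deduction assumes that the roughly 20% regained with an added RdRP is in percentage points and matches the loss. The relative version, K(96) ≈ K(24)/1.2, avoids negative answers for weak constructs. A screening value of 70% becomes approximately 50–58%.

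4. State that the result is an estimate, and test its consequences. Repeat dependent calculations with 5–35 points taken off the screening value. In flux models, allow the target enzyme's capacity to climb during the run. Obtain a late sample if the outcome depends on which loss is chosen.

5. Revise the strain if repression must persist. Follow the same cassette with and without an added RdRP, such as the fission yeast enzyme, until harvest. Adjust depth by pairing several promoter strengths with several target sites, and rank the combinations in the production phase. Promoter choice usually offers more range.

The evidence for the size of the correction is thin, and the sensitivity range is subjective. Individual constructs may remain strong well into the run. Do not apply these figures to other species, strains carrying RdRP or CRISPR interference without following their knockdown over time.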